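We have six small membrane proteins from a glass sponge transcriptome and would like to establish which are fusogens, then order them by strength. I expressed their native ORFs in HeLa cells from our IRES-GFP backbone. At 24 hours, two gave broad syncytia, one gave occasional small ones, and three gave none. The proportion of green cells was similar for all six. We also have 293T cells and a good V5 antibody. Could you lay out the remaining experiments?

Your wells reflect two separate translation events on one transcript. Ribosomes make the candidate from the capped end and GFP from the IRES, so cells can glow without making enough candidate to fuse. The cassette can turn weak activity into an apparent negative, possibly by lowering upstream expression. The cause is unproven and the evidence is qualitative, so test it directly in your family.

1. Before making anything with V5, clone all six untagged into the same backbone, each alone on its transcript. This is the step that matters most. Retest the three negatives first, and use these plasmids for all primary calls and rankings. Your clear positives already count as fusogens.
2. Check transfection with a GFP plasmid in neighboring wells. If you prefer co-transfection, confirm that your weakest positive still fuses. Stain nuclei and F-actin to identify syncytia.
3. Use both HeLa and 293T, with empty vector and a known fusogen in each. Disregard negatives wherever that fusogen fails. Borderline results can shift either way between lines, and even natural host cells need not be permissive.
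4. Record how frequent and how large the syncytia are. For each fusing construct, measure at least 30 across four wells, taking diameter as the mean of two measurements. Compare constructs by Kruskal-Wallis followed by Dunn's tests.
5. Now use IRES versions to assess transcript presence and V5 versions to assess protein expression and location. Tags can reduce fusion or misdirect a protein, so compare every version with its own unmodified counterpart at 18 and 48 hours. Tolerance in your strongest candidate does not validate the others.
6. Where formats reproducibly disagree, report the protein as fusogenic with construct-dependent detection. Where all fail, report no detectable fusion under these conditions, then examine expression and delivery to the surface.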